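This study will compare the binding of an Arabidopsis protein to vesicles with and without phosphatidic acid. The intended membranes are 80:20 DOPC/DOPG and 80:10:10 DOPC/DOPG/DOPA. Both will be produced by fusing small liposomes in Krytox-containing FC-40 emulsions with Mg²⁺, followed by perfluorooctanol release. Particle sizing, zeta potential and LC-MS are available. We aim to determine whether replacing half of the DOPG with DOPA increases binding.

Measured final composition will be the explanatory variable. Recipe values are unsuitable because droplet fusion and release can favor DOPG over DOPC roughly threefold. The two preparations could therefore differ in total anionic lipid, which could be mistaken for headgroup preference.

1. Once sizing confirms efficient fusion, we will fix the surfactant and mixing conditions.
2. Each pilot and its input will undergo LC-MS with internal standards. Relative retention, rᵢ, will be each lipid's output/input standardized signal divided by that of DOPG.
3. Production recipes will follow xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where tᵢ is the intended mole fraction. DOPA will receive its own measured retention, since a negative charge does not guarantee good recovery.
4. Because this adjustment has not been validated, we will bracket each recipe, record vesicle yield and reanalyze every finished batch.
5. Zeta potentials will be compared with extruded standards in identical buffer as a secondary check, recognizing that residual Krytox or Mg²⁺ may affect them.

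If the intended compositions cannot be reached, we will test binding with extruded vesicles and accept the change in size.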